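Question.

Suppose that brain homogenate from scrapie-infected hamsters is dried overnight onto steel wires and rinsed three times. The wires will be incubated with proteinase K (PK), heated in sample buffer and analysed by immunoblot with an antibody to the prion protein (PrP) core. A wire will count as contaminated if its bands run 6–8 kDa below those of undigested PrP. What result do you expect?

Model answer. The scoring makes one property of familiar positives compulsory for a different kind of sample. Such rules miss real cases that lack the property, and their mistakes fall on one class. In drug-site mapping, for instance, labelling by a light-activated analogue is often believed only if excess drug blocks it, yet real sites for weak, greasy drugs can fail that test, possibly because the analogue binds more tightly.

Here the compulsory property is the downshift, familiar from digestion in suspension, and the unusual class is protein digested while stuck to metal. If that protein survives untrimmed, contaminated wires will be called clean.

I would suspect weaker bands at unchanged positions. A mouse-adapted strain dried on steel beads can behave this way, although hamster prions on wires might still shift. To find out, run identically prepared infected and uninfected wires and both homogenates, each with and without PK. Both wire types must show clear signal before digestion. PK should clear both uninfected samples and shift the infected homogenate. If it does, count any PrP persisting on infected wires as resistant, shifted or not.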